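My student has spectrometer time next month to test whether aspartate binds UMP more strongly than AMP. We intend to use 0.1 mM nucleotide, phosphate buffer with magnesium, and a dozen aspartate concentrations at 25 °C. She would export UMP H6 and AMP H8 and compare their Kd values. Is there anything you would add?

Have her export AMP H2, UMP H5 and any resolved, nonexchanging ribose signals too. With aspartate, H2 indicates tighter binding than H8. UMP still tends to win, but the margin depends on the probe, and the reason is unresolved.

She should fit every signal by itself using δ = δ₀ + Δδmax·[Asp]/(Kd + [Asp]), or the quadratic version unless Kd dwarfs 0.1 mM. Replicate aspartate-free tubes will give the noise. Comparing bootstrapped log Kd with shift size and saturation will show whether well-determined curves disagree.

If strong, saturating signals do conflict, she should present each and verify pH, magnesium and the shift reference. If all agree, or the outliers barely move or barely bend, she should fit them simultaneously, sharing only Kd, and show their scatter. That method has a good record with cyclodextrins, which doesn't establish its accuracy for nucleotides. Straight lines alone settle nothing.

Have her repeat the comparison minus each proton, noting wherever just one constrains Kd. Conclude for UMP if its advantage exceeds the uncertainty and outlasts every informative omission. Should AMP overtake it, name the proton responsible and arrange an independent binding measurement.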